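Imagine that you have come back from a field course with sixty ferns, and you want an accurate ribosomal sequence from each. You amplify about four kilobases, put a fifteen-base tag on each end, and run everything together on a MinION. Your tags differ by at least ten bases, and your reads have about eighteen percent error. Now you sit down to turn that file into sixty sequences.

Rush to keep every read you can, and your sequences may blend different ferns. Allowing four edits per tag looks safe, but noisy tags get mistaken for one another, and the consensus can end up with around ten times as many errors. So insist on both tags, with two edits at most in each. If you need more reads, do more sequencing. Thirty per fern is your minimum, and you should budget for a hundred or more. Pipelines differ, so subsample your best-covered ferns, compare with independent references, and see where the improvement stops.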